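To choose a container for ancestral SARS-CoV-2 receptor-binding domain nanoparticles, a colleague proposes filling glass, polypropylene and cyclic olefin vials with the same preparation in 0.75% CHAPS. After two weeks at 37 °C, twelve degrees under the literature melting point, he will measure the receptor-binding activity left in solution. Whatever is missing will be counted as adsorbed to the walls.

This would blame the vials for heat damage. A scaffolded trimer used in such particles melts near 37 °C in this buffer, whether or not CHAPS is the reason, and its particles begin losing binding within a week at that temperature. At 22–27 °C they retain it for four weeks. Detergent effects aren't consistent among laboratories, so he should melt his own batch with and without CHAPS to locate where unfolding starts. He should then compare the vials at 25 °C, or refrigerate them if his curve leaves no margin.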